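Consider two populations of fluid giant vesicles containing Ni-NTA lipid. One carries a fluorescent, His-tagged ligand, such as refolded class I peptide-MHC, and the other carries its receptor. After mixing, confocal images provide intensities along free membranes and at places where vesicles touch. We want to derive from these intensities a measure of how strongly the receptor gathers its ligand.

After background subtraction, fluorescence is approximately proportional to protein density. A contact contains two membranes too close to resolve, so if nothing redistributes, their signals add. The natural measure, using mean intensities, is therefore

R = I(contact) / [I(free A) + I(free B)].

Equally coated vesicles that merely overlap look twice as bright at the contact and give R = 1. Binding traps diffusing molecules and raises R, but the formula cannot tell what they bound. Crediting the receptor assumes that ligand alone gives 1. That holds for proteins such as CD2 and CD58, but refolded, labeled class I peptide-MHC can adhere and accumulate by itself, perhaps because membranes align molecules and let weak interactions cooperate. The procedure follows from this.

1. Since the baseline is unknown, image each protein alone at its working loading. Start with 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl for 30 minutes.
2. Since the assay must distinguish overlap from binding, run CD2 alone as a negative control and CD2 vesicles with CD58 vesicles as a positive control.
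3. Since extra membrane also adds light, confirm that a lipid dye gives R near 1. Compare protein means across at least three preparations.
4. Since a mixture contains both ligand–ligand and ligand–receptor pairs, color the populations differently and score each kind separately.
5. Since patches can predate any cells you add, record them first, and dilute the vesicles if uniform coats matter. A cell contact contains one labeled membrane, so divide by that vesicle's free intensity, excluding its junctions with other vesicles.
6. Since recognition should depend on the peptide, test a weaker one on the same MHC with a readout such as ZAP70 recruitment. A self-binding batch can still pass.

The observations come from one laboratory, and refolding, dye or aggregation could contribute. To investigate, titrate the density and compare freshly size-excluded and mostly unlabeled protein.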